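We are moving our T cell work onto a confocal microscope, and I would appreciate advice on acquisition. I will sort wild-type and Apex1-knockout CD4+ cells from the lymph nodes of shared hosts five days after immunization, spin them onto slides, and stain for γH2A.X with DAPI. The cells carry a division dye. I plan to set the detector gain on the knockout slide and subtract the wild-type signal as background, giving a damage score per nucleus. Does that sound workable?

Those settings risk saturating your controls and giving the knockouts negative scores. Wild-type nuclei will probably be brightest, since normal T cell expansion generates abundant γH2A.X. The stain shows signaling at forks and breaks. Cells lacking Apex1 leave abasic sites unincised and proliferate badly, so they can look quiet while heavily damaged.

1. Set the gain on activated wild-type cells, leaving headroom, and hold it constant. Use a slide without primary antibody for background and naive cells for the resting baseline.
2. Measure integrated nuclear intensity and report knockout divided by wild-type for each mouse. Anticipate a value under one.
3. Compare nuclei with similar DAPI content from the same sorted division. If the difference vanishes, reduced cycling probably accounts for it.
4. Reserve cells for an aldehyde-reactive probe assay, and use that abasic-site count as your damage score. Stain for cleaved caspase-3 as well. Both should be higher in knockouts.

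Experience elsewhere is mixed, so preview both genotypes to confirm which is brighter before locking the settings.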